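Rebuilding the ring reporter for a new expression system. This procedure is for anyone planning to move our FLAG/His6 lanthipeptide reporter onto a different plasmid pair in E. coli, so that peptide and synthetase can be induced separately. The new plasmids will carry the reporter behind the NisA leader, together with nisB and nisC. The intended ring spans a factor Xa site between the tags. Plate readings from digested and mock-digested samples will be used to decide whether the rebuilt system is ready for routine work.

1. Copy the reporter with both tags unchanged. Tags need reconsidering when the synthetase changes, and with ProcM this reporter needs HA because the FLAG version yields no resistant product. These plasmids still supply NisBC, which makes the FLAG version largely resistant.

2. Grow cultures with and without NisBC. The culture lacking the enzymes provides linear peptide, which shows whether digestion is complete.

3. Capture undigested peptide by His6 and detect FLAG. Both cultures must give a good signal, because a ratio of weak readings is unreliable.

4. Incubate equal portions with factor Xa or buffer, then assay them the same way. The protease separates the tags unless a thioether bridges its site.

5. Calculate percent resistance as 100 times the digested signal divided by the mock-digested signal. This allows for differences in yield.

6. If the linear control stays high, repeat the digestion. If both samples lose their signal, check NisB and NisC expression. If only the NisBC sample is largely resistant, release the plasmids for routine use with FLAG in place.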